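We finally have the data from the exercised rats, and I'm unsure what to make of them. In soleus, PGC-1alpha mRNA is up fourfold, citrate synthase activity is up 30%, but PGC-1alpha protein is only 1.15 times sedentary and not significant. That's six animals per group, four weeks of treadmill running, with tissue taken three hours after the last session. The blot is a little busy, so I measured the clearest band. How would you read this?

I'd read this as a successful training response, with the protein result still unresolved. Citrate synthase up 30% is good evidence of mitochondrial adaptation, and fourfold mRNA at three hours is typical of the acute response to the last run. The two reflect different timescales, and neither requires a large rise in PGC-1alpha protein.

There are three explanations I'd consider for the blot, in this order:

1. You may have measured the wrong band. PGC-1alpha is scarce, its antibodies are notoriously nonspecific, and the clearest band is often something else. The full-length protein is predicted at about 91 kDa and usually runs around 90 to 115. Run your samples beside lysate from overexpressing cells and, ideally, knockout or knockdown material. Brown fat from a cold-exposed animal is a useful alternative positive control.
2. The increase may be real but small. Soleus is already highly oxidative, so it has less room to rise, and six animals per group can easily miss a 15 to 30% change by western. Look at the confidence interval. If it reaches 1.5, you haven't excluded a substantial increase.
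3. The timing may not suit the protein. It can lag behind the transcript, and early activation also involves phosphorylation, deacetylation and movement into the nucleus, which a total protein level won't show.

Start by checking your band's size on the uncropped image, then run the controls. Once you've identified it, put all twelve samples on one gel, alternate the groups and normalize to total protein. If several bands prove specific, measure and report each separately, since one form can rise while another stays flat. That may not happen here, so confirm any such difference in independent samples. If the blot stays busy, try a knockout-validated antibody or a nuclear extract. I'd also blot for COX IV or an OXPHOS panel, which will support the adaptation more convincingly. Don't boil the samples for the panel, because some subunits aggregate.

If you can't validate the band, report the protein measurement as inconclusive and rely on the other results. In any future cohort, add a group taken 48 hours after the last run to separate training from acute effects.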